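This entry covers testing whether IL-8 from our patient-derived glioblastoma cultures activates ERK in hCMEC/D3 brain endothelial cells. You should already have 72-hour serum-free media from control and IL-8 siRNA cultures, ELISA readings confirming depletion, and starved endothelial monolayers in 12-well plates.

Transferring medium neat is customary, but it can hide a good knockdown, probably because remaining IL-8 and other factors saturate ERK.

1. Try control medium neat, 1:5, 1:20, 1:50, 1:100 and beyond if necessary, to find where signalling declines.
2. Fix a dilution just under the plateau, so that losses show. Start near 1:20 (50 µL plus 950 µL serum-free medium), although potency varies between cultures.
3. Dilute both media equally for a fair comparison, and lyse after 5 minutes.
4. Report the dilution and any neat result, because the conclusion depends on dose.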